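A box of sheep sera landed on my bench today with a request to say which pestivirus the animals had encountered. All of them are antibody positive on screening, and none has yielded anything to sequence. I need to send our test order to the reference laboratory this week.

Ordering just one classical swine fever virus (CSFV) strain is tempting, but sheep exposed to its ovine relative may neutralize genotype 1 so weakly that border disease virus looks responsible. I would never think to retest. My initial order will therefore put two genotype 2 strains, plus that relative if available, beside genotype 1 and the usual ruminant pestiviruses. I will score each species by its strongest titer and look for a fourfold margin. A genotype 2 win goes to the veterinary authority for CSFV exclusion. The evidence is narrow, so I will request future abortion material for sequencing.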